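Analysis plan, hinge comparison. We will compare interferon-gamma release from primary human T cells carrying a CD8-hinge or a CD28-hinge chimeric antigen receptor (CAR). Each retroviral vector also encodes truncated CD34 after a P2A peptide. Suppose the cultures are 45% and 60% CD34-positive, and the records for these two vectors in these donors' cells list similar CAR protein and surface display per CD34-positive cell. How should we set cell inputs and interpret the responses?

CD34 staining identifies transduced cells, and it can stand in for the receptor only when the amount of CAR per marked cell is known to be comparable. In retrovirally transduced human T cells, one CD8-hinge CAR linked to P2A-CD34 is poorly expressed despite good CD34 staining. Matching on the marker in that case would make a shortage of receptor look like a hinge effect.

Our records settle this point. They cover the exact marker-linked vectors we will use, and they show that a CD34-positive cell carries similar total and surface CAR in either arm. No additional expression check is needed.

1. We will dilute the 60% culture to 45% by mixing three parts of it with one part untransduced cells from the same donor.
2. We will plate equal total T cells with equal target numbers, including untransduced and no-target controls.
3. We will compare background-subtracted interferon-gamma within each donor.

The analysis will use CD34 normalization, and we will interpret a reproducible difference as an effect of receptor design.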